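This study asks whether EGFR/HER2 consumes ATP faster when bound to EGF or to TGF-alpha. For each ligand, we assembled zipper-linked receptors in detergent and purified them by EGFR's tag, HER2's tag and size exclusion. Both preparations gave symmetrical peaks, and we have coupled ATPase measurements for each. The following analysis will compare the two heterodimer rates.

Our first endpoint will be composition. Ligand-driven EGFR homodimers can persist through these purification steps, potentially rivaling the heterodimer in abundance. An apparent ligand effect could therefore reflect different mixtures.

For each assayed pool, quantitative mass spectrometry will give the EGFR:HER2 molar ratio R. Provided only heterodimers and EGFR homodimers are present, the heterodimer share is f = 2/(R + 1). We will check individual fractions for drift and seek approximate confirmation from cryo-EM counts made before any classes are discarded.

We will then measure EGFR homodimer turnover with each ligand under matching conditions. Using rates per dimer, we will compare values of k_hetero = [k_pool − (1 − f) × k_homo]/f, carrying through the error in f.

Because this assumes independent activities, we will repeat the comparison with EGFR's dimerization arm (precursor residues 266–281) replaced by a flexible linker. That change disrupts homodimers but preserves HER2 association and phosphorylation. Its behavior in purification and kinetics is unvalidated, so we will remeasure R. Conclusions will apply only to tethered receptors in detergent.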